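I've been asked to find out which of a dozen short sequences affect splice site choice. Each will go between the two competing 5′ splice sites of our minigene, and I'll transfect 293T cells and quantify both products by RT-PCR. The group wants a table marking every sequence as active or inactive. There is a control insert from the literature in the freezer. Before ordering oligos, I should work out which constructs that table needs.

Every entry in my table depends on where I put zero, and the freezer control can't settle that alone. Supposedly neutral inserts disagree in this assay. Even a published one, cleared of exonic enhancers and silencers, can suppress the intron-proximal site. If mine does, real suppressors could look inactive and inert sequences could look like enhancers. So the main job is to build a baseline from several sequences.

1. I'll pick six to nine unrelated controls, matched in length to my candidates.
2. I'll screen them for exonic enhancers, exonic silencers and conserved intronic motifs of five to seven bases, covering every member of each motif family. Checking the cloning junctions costs little, so I'll do that too.
3. I'll transfect controls and candidates together in triplicate, and compute distal use as distal / (distal + proximal).
4. I'll remove a control only if it both matches a motif and shifts splicing as predicted, and I'll report the removal. Unexplained outliers stay on the plot.
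5. I'll compare each candidate with the remaining controls' average by t test at p < 0.01. Controls can pass that test themselves, so I'll also weigh each effect against the spread among control sequences.
6. I'll repeat the comparison against the most suppressive remaining control, the one with the highest distal use. That is stricter and may cost me weak suppressors.

If an active control carries a conserved intronic motif, the motif is my leading suspect, since most of those tested suppress the proximal site. The match might still be coincidence, with an uncataloged silencer, a junction or RNA folding responsible.

Is this sure to give me the right table? No. It is workable and reveals disagreement among controls, but it hasn't been shown to make calls more accurate. I still want that disagreement in view before labeling anything, so I'm ordering eight controls with the candidates.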